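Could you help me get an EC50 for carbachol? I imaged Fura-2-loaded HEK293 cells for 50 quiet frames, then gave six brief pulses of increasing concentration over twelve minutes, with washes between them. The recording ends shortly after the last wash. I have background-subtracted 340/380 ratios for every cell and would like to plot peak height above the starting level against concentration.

A quick EC50 could be biased, because dose rises with time and the resting ratio may drift too. Fura-2's two signals can fade at different rates, so dividing them does not reliably cancel fading.

Fit D(t) = a·exp(−bt), allowing either sign of b, to the field-average ratio before the first pulse. Leave out the washes and final frames, where calcium may still be elevated. Extrapolate over all twelve minutes and multiply each cell's ratio by D(0)/D(t). Confirm that nonresponders stay flat, then subtract baselines, measure peaks and fit your concentration curve.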